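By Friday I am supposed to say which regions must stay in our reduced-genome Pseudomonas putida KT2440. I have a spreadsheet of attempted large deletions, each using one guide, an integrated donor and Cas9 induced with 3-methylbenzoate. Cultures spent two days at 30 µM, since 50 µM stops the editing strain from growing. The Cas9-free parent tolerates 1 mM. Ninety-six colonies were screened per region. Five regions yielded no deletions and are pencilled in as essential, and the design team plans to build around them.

Calling a region essential assumes that we would have recovered its deletion if the mutant could live. I cannot assume that yet. Zero in 96 gives an upper bound near 3/96, or 3%, and only for the induction used.

That induction is my main concern. It was set so that cells could keep dividing while making Cas9, but editing does not require growth in inducer. Cells can survive several times the arresting concentration for about a generation and recover once it is removed. A dispensable region with a weak guide could give nothing at 30 µM and yield deletions after such a pulse. We would then have built our design around DNA we never needed.

Here is what the five regions need.

1. I will try 250 µM, five times the arresting dose, with 125 and 500 µM on either side. All are within the parent's tolerance. Uninduced and 30 µM cultures will be controls, along with a guide that already worked.
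2. I will grow each strain under selection without inducer, wash it, and induce in fresh medium for one ordinary generation without the donor antibiotic.
3. I will plate without inducer or that antibiotic and record survival.
4. I will patch for marker loss, using 3/p colonies for a 95% chance at frequency p. That means 300 if I care about 1%.
5. I will verify sensitive colonies by PCR from outside the arms and by sequencing, then adopt the dose with the highest verified frequency and enough survivors.

Pulsing rests on sparse evidence, so these controls matter. It will not fix limiting repair or raise output from a saturated promoter, and some guides fail regardless.

A verified deletion will make a region dispensable on our medium. A continued blank will call for another guide and a donor check. On Friday I will list all five as unresolved and ask the team to wait before fixing the design.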